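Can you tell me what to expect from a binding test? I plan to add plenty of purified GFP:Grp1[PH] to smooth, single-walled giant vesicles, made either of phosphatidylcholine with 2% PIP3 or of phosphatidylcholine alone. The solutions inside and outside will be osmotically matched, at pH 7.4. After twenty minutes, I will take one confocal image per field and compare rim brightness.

People often worry about vesicles bursting, but your matched solutions remove the osmotic stress. Having ample sensor with its target withdrawn does bring to mind fly embryos lacking Torso, a receptor that promotes PIP3 production. Their poles stay bright with this probe, and finding the decrease takes membrane-to-cytoplasm ratios in single buds followed into metaphase.

That persistence needs something else to concentrate the fluorescence. The candidates, all unproven, are other phosphoinositides, folded membrane and PIP3 made by another route. Your control vesicles are smooth and contain only phosphatidylcholine, which this domain does not appreciably bind, and there is no enzyme to make PIP3.

Expect bright rims with PIP3 and little or no rim enrichment without it. Take your single images at identical settings, and read the difference as PIP3-dependent binding.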